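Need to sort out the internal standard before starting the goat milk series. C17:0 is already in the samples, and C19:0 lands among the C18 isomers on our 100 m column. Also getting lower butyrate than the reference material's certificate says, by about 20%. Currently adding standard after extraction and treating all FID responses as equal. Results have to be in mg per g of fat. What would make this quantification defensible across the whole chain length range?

I would use triacylglycerol internal standards with measured response factors: tritridecanoin (C13:0) as the main standard and trivalerin (C5:0) for C4:0 and C6:0. Goat milk contains a little C13:0, so check unspiked samples and correct for it.

Assuming equal response probably explains your low butyrate, since short esters give much less FID signal per milligram. Evaporation and loss into aqueous washes come next.

1. Add the standards before extraction, at about 1 mg each per 50 mg of expected fat. Subtract their mass from the weighed fat and confirm that extraction is complete.
2. Transesterify in capped tubes, using about 5 mL hexane and 0.2 mL of 2 M methanolic KOH for five minutes. Neutralise with solid sodium hydrogen sulfate, and never evaporate the esters. Lipolysed samples need an acid-catalysed method because base misses free acids.
3. Measure response factors each batch with a quantitative C4 to C24 FAME mixture. Use theoretical factors for missing compounds.
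4. Multiply each area ratio by its response factor and the standard's mass as FAME equivalents. Convert to fatty acid mass (0.863 for butyrate, 0.953 for stearate) and divide by grams of fat.
5. Include a blank, a duplicate and the reference material in every batch.

First, reprocess your existing reference run with response factors and check the certificate's reporting basis. That alone may close the gap.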